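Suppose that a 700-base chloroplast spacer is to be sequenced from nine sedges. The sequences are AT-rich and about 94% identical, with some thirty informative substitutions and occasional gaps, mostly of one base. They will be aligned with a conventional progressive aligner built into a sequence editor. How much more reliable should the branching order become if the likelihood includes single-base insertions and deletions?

Saturation is the familiar worry with spacers, but sequences this similar have had little opportunity for repeated substitution. More relevant is that one inference is being fed to another as though it were an observation. The more detail the second step interprets, the more of the first step's mistakes it can turn into evidence.

A progressive aligner may squeeze unrelated bases into one column, hiding the gaps that belong there. The indel model must give those bases a common ancestor, and the history it invents can favour the wrong grouping. A forecast based on correct columns would therefore probably be too optimistic.

With ClustalW, even 94% identity offers no safety: the topological gain can disappear, leaving the model slightly worse than treating gaps as missing, although it may still score better when branch lengths count. For the editor's aligner, the same outcome is a suspicion to be tested. Provisionally expect no gain, and infer the topology with gaps as missing. Then simulate comparable spacers on known trees, remove the gaps and realign in the editor. Apply both methods to the true and rebuilt alignments, and adopt the indel model for topology only if it recovers more correct trees from the rebuilt ones.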